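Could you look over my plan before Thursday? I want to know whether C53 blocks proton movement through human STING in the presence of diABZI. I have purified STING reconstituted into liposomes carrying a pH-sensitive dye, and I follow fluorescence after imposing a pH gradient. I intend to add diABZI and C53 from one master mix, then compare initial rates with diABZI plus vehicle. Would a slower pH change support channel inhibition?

Add the two compounds together as planned, and compare initial rates using the same liposome batch. A slower change with C53 would support inhibition of STING-mediated proton flux.

Order of addition becomes a concern in intact cells. There, C53 given with an agonist can hold STING in puncta before the Golgi while TBK1 is still activated, so a lost response might reflect failed transport. Your protein already sits in the membrane where you measure flux. It has no journey to make, and you have no reason to delay the inhibitor.

Match the solvent concentration and starting gradient across samples. Run protein-free liposomes with and without C53 to measure background leak and reveal any effect on the dye or bilayer. Fit the early, linear part of each trace, subtract the matching background rate, and repeat with independent reconstitutions.

If you later move into cells, image STING with a Golgi marker to check for trapping, since labs have had mixed results on that point. Thursday's experiment can go ahead on your schedule.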